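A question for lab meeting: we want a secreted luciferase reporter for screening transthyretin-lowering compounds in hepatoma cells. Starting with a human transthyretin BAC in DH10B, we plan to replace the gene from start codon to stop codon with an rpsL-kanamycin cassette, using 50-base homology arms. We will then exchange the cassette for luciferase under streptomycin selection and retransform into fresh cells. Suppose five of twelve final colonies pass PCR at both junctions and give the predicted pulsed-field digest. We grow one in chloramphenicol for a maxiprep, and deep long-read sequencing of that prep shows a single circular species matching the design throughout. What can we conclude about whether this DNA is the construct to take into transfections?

The weak point of rpsL counterselection is that streptomycin selects for any loss of rpsL function. Survivors can carry a mutated cassette or a deletion between repeats in the human insert instead of the intended exchange. That could explain the seven failures, but the five passing colonies have both junctions and the expected digest, so the yield itself does not worry me.

PCR and a pulsed-field gel could still miss a point mutation in luciferase, an error from the homology oligonucleotides or a small deletion. Deep sequencing that matches throughout addresses those, along with any bacterial insertion sequence or leftover cassette. Long reads also span most repeats that would confuse a short-read assembly. Residual errors in homopolymers are conceivable, but nothing here points to one.

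A mixture of modified and unmodified BACs would be another concern. Retransformation should have separated them, and finding a single circular species agrees with that. Rearrangement during expansion is also answered, because the sequenced material is the maxiprep itself, the same DNA that will go onto the cells. A very rare variant could escape detection, but would hardly influence a bulk transfection.

What remains concerns how the design performs. Replacing everything from start to stop removes the transthyretin signal peptide and introns, so secretion depends on the luciferase's own signal, as it normally would for a secreted reporter. The construct should report regulation through the retained flanking and untranslated sequences, and would not be expected to detect compounds acting on transthyretin splicing or the protein itself. That limits the scope of the screen without casting doubt on the clone.

I would tell lab meeting that this prep is the intended construct and take it into transfections, with no further cloning or structural tests. The one check I would include is a comparison of luciferase in the medium against mock-transfected cells in the first experiment, since expression has not yet been measured. I am very confident about the identity of the DNA, and reasonably expect it to give a usable signal in hepatoma cells.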